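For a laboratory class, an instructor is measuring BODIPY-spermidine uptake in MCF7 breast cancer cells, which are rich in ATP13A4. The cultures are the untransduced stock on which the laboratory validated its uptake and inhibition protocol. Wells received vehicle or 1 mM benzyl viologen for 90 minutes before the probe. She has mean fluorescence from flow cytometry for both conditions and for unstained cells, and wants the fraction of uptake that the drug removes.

Each reading is the sum of autofluorescence and probe signal. Call the autofluorescence A, the drug-sensitive uptake S, and the remaining probe signal R. Unstained cells then report A, vehicle cells report A + R + S, and treated cells report A + R.

Treating S as a measure of transport can mislead when benzyl viologen is carried into another line whose uptake is driven by overexpressed ATP13A4. There it may remove nothing, and a 30-minute pretreatment with 10 µM of the competing substrate methylglyoxal bis(guanylhydrazone) is the better control. These cultures, however, carry no transgene and are the very stock in which inhibition was validated. Benzyl viologen is appropriate, and the ordinary subtraction stands.

Vehicle minus treated isolates S, while vehicle minus unstained gives R + S. The fraction removed is therefore:

(vehicle − treated)/(vehicle − unstained).

The instructor should calculate this from live cells for each replicate and report it as the benzyl viologen-sensitive fraction of native uptake. That answers her question without assigning the whole fraction to any one transporter.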